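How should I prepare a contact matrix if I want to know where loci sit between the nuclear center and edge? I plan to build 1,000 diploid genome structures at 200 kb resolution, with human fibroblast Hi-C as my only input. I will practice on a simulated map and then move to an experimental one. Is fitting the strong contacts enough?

Fitting only strong contacts can put loci at the wrong depth. With idealized, simulated fibroblast Hi-C, rare contacts between chromosomes collectively constrain radial positions, and even a probability cutoff of 0.008 discards too many. Give interchromosomal contacts their own cutoff and lower it in stages to about 0.002, optimizing to convergence each time.

That advantage isn't established for experimental maps, where noise affects rare contacts most. There, build otherwise identical models at 0.008 and 0.002, and keep whichever better matches imaging or lamin DamID that you did not fit.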